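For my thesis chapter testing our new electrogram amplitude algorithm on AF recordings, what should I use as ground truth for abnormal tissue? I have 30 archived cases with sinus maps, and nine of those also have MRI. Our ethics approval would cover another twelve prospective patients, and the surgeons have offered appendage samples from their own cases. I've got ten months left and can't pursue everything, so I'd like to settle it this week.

Use your 30 sinus maps as the reference for fixed low voltage, and the twelve prospective patients for rate-dependent low voltage. Tissue can look normal in sinus rhythm yet lose voltage at fast rates, so sinus maps alone could score reproducible detections as false positives. Call it a reference standard, since voltage doesn't prove fibrosis.

1. Fix the definition before testing. Bipolar voltage below 0.5 mV is conventional, and a sensitivity analysis at 0.3 and 1.0 mV addresses its dependence on the catheter.

2. Prospectively, map AF, cardiovert, then map at 600 and, if tolerated, 250 ms from one pacing site before ablation. Classify AF zones as fixed (low at both), functional (low only at 250 ms) or unconfirmed (normal at both). This applies best to omnipolar maps in unablated persistent AF, so check agreement in your first cases.

3. Pair points within about 3 mm, excluding veins, poor contact and anywhere ablated between maps. Report archived zones low only in AF as indeterminate.

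4. Freeze the algorithm, or cross-validate by patient if it needs tuning. Compare it with ordinary peak-to-peak AF voltage, bootstrapping the difference in ROC area by patient because neighbouring points aren't independent.

5. Analyse the MRIs by region, provided they have usable late gadolinium enhancement. Registration error and nine cases make this supporting evidence only.

I'd decline the appendages, since they come from different patients and represent the atrial body poorly. They would only help if you could record AF from the exact tissue before excision. Recruitment could consume most of your ten months, so stop by month six.

This week, confirm your approval covers rapid pacing, check that all 30 cases export and enough have low-voltage areas, run three through the whole analysis, and get your supervisor's agreement on a one-page plan.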